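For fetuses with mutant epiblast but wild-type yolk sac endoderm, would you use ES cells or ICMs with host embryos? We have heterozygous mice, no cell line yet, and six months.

I would derive ES cells and combine them with wild-type tetraploid hosts. ES cells contribute to the epiblast and very rarely to yolk sac endoderm, which the host supplies along with the trophoblast. ICMs carry their own primitive endoderm, so they would spoil that separation, and only a quarter would be homozygous.

Six months is enough if the mice are ready to breed:

- In months one and two, intercross the heterozygotes and plate 30 to 40 E3.5 blastocysts individually in 2i/LIF, on feeders if available. This should give several homozygous lines and wild-type sibling controls. Genotype after passaging off feeders to avoid a false wild-type band.
- In month three, check chromosome counts and mycoplasma, and freeze at low passage. Keep two or three mutant lines, since lines vary in potency. Meanwhile, practise electrofusion and transfers.
- In months four and five, electrofuse 2-cell embryos and keep only those that fuse. Sandwich 8 to 15 ES cells between two 4-cell tetraploid embryos, culture overnight, and transfer 10 to 15 blastocysts into each 2.5-day pseudopregnant female. That leaves a month for repeats.

Use hosts with a ubiquitous fluorescent marker so that you can confirm labelled yolk sac endoderm around an unlabelled fetus. Yolk sac mesoderm comes from the epiblast and will be mutant, so whole yolk sac PCR will show both alleles. Some host cells in the gut are also expected. Run the wild-type lines alongside, because the method itself causes losses, particularly with inbred ES cells.

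If tetraploid work is unavailable or yields are poor, inject the ES cells into diploid 8-cell embryos. This often gives largely or wholly ES-derived fetuses, though you must check each for host contribution. If you already have access to a floxed allele, Sox2-Cre inherited from the father gives epiblast deletion by breeding alone, and is also the better route if the gene is needed for ES cell growth.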